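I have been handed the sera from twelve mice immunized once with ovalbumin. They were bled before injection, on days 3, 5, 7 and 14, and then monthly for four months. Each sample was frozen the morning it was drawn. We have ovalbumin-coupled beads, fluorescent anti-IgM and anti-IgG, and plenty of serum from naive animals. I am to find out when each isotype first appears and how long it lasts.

Both answers rest on my weakest samples. Prompt freezing preserves complement, which probably coats bound antibody and blocks the secondary, cutting signal roughly two- to tenfold. The response would look late and brief while day 14 stayed reassuringly positive. Diluting further might recover plentiful IgG, but scarce IgM would stay hidden.

So I will split early, peak, late and naive sera, and heat half of each at 56°C for 30 minutes before dilution. I will do that only once, to spare the IgM. Both halves go on one plate in twofold steps from 1:20 to 1:160, with isotypes read separately. Other labs report mixed results, so I need this check. I will suspect interference if the heated-to-unheated fluorescence ratio clearly exceeds that of naive sera, or if unheated signal climbs with dilution.

Heating can lift background too, so each isotype, treatment and dilution gets its own cutoff, the mean plus three standard deviations of about 25 negatives. If heating separates weak samples better, I will heat the whole series, probably testing at 1:20.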